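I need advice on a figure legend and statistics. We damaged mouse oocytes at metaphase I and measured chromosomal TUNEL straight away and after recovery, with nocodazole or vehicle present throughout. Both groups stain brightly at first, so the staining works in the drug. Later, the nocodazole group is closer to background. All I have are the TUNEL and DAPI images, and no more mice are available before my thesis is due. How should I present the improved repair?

Data like these can arise without any improvement in repair. When damaged oocytes spend their recovery without microtubules, the bivalents lose their organisation, and TUNEL can fade while breaks persist. Poor access for the labelling enzyme is the likely explanation, although that has not been measured directly. Your bright first time point offers no protection, since it precedes the structural change.

Reopen the DAPI images with the group names hidden. Classify each bivalent as cruciform or disorganised, and plot the cruciform fraction per replicate beside the intensities. Concentrate on the two recovered groups. If their structure differs, no significance test will turn the TUNEL difference into a measure of repair.

If you find disorganisation, write: "TUNEL was lower after recovery in nocodazole. This probably reflects reduced labelling of altered chromosomes and does not demonstrate better repair." Avoid claiming impaired repair too, as these images cannot establish it.

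When mice become available, run comet assays on undamaged, freshly damaged and recovered oocytes from both treatments. That readout does not depend on an enzyme entering chromosomes.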